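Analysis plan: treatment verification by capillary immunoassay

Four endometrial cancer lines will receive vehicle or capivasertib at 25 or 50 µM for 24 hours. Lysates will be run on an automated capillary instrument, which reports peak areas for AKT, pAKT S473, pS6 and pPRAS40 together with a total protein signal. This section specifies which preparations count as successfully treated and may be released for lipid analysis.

Each peak will be divided by total protein and expressed relative to matched vehicle. Preparations will qualify when pS6 and pPRAS40 are reduced and protein loading is even. AKT will serve as neither a normalizer nor a stability requirement, because prolonged ATP-competitive inhibition can deplete it, and demanding constancy could exclude well-inhibited samples. Both lower and unchanged AKT will be accepted. Three independent pilots per line and dose will fix the thresholds before lipid analysis. They will also establish the expected direction of pAKT, which usually increases but can decrease.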